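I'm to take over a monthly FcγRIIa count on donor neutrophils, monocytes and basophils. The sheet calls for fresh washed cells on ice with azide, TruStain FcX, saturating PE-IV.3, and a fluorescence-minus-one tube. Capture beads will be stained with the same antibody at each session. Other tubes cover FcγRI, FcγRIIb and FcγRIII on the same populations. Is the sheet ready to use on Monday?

Instrument drift from month to month would be the obvious concern, but each session has its own bead calibration.

I'm less easy about applying one high antibody dose to cell types with very different mixtures of related receptors. If a reagent merely leans towards its target, the error on each cell depends on how much of the relative is there. An assay can be nearly right for one population and far out for its neighbour in the tube.

Saturating IV.3 can label FcγRIIb. Monocytes and neutrophils have much more IIa than IIb, so they should be little affected. Basophils have the reverse, and would read too high. Two sensible results would lend credibility to the third, and I'd be logging inhibitory receptor as activating receptor every month. Neither the Fc block nor the background tube would correct it.

The sheet needs one addition. After the TruStain, which can stay, I'll add unlabeled 2B6 N297Q, the aglycosylated anti-IIb antibody, at 10 µg/mL. It gets about 15 minutes on ice and remains in the tube during the 20 minutes with IV.3. This goes into every IIa measurement, since checking once would remove nothing from later samples. The IIb tubes go without it.

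Experience elsewhere is mixed, so on Monday I'll run an unblocked partner too. With 2B6, I want B cells near background and monocytes essentially unaltered. The gap between the two basophil counts will estimate the error avoided.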